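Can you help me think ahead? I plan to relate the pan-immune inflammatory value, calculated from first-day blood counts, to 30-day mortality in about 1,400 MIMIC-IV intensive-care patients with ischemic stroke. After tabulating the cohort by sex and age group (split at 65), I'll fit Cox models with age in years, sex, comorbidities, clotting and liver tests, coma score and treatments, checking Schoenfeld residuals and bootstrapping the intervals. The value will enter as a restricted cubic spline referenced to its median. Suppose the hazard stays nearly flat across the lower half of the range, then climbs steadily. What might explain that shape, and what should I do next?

Let's start with the cells. Within hours of a severe stroke, catecholamines and cortisol push neutrophils into circulation and draw lymphocytes out, and aspiration or infection adds to this. A first-day sample catches that response. Because we multiply neutrophils, platelets and monocytes, then divide by lymphocytes, joint shifts produce a long upper tail, while low values mostly reflect ordinary variation.

Could age create the curve? That would need substantial age effects left unadjusted. Our split at 65 only describes the cohort, and the model uses years, so just nonlinear effects remain. These are unlikely to generate a steady climb, and an age spline checks them easily.

Could skew shape the picture? It can move the apparent bend, and the hazard ratio equals one at the median by construction, so we shouldn't call that point a biological threshold.

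We would read this as a plausible nonlinear prognostic association, with little signal at ordinary values and rising mortality as stress and inflammation intensify, without claiming causation. Next, we test nonlinearity, refit on the log scale with different knots, and show patient density beneath the curve. Then we examine infection and early deaths, test whether the value adds prediction beyond the neutrophil-to-lymphocyte ratio, and validate externally.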